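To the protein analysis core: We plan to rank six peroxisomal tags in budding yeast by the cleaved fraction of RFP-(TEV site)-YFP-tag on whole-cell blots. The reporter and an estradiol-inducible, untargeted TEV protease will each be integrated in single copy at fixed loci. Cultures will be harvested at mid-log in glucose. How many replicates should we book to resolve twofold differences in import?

Copy number variation would usually drive the replicate count, but your single-copy integrations remove it. What concerns us is that you will total a product without knowing on which side of a membrane it was made. If a transport route accepts bound partners, the enzyme can travel with its substrate and go on making that product after arrival.

Peroxisomes have such a route, and TEV probably enters on the reporter and cuts it inside. Your blots would count those successful imports as failures and draw the six tags together. Tags about tenfold apart in import before cleavage can give matching bands, and replication cannot remove that bias.

Please book a confocal pilot first. Since import need not shield the reporter, you need the location of the severed RFP, which is cytosolic if cutting came first and peroxisomal if import did. Span roughly a hundredfold range of protease, add a protease-free strain, and pick a common level where both pools are measurable. Using YFP to outline peroxisomes, measure B, the background-corrected ratio of peroxisomal to cytosolic mean RFP brightness. The fraction imported first is approximately f = Bv/(Bv + 1 − v), with v, the peroxisomal share of cell volume, near 0.0085. Set your replicate number from the variation in f between independent cultures.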